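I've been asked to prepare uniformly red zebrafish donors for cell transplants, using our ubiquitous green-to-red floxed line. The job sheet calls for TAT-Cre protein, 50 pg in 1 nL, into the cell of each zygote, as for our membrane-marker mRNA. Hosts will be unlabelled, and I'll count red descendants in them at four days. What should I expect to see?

I notice that the number comes from a reagent which the embryo amplifies, while mine will be used as delivered. One RNA molecule gives rise to many protein molecules over time. A protein injection can only dwindle. That is the likely reason why doses don't transfer between the two.

For TAT-Cre, 50 pg is about twenty times too little, so I expect no visible recombination. The grafted cells would stay green. Counting only red ones, I'd record empty hosts and might decide that my transplants hadn't taken.

I'll rewrite the sheet for 1 ng. If our stock is 10 µg/µL, which I must check, that means a tenfold dilution in ultrapure water, on ice that morning, and the same 1 nL drop. I won't compromise at 0.5 ng, since that mostly makes mosaics, and the dose known to be harmful is 10 ng. Roughly two in three carriers should be healthy and completely switched, so I'll inject twice the number of donors I need. I'll also keep each donor until day four, and count only grafts from those that are evenly red with no green.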